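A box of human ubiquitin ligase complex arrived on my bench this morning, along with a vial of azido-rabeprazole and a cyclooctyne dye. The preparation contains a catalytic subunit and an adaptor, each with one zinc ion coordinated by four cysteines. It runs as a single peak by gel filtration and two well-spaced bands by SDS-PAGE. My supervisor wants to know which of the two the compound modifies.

N-ethylmaleimide (NEM) has to go in at the same moment as the probe. If I saved it for the end, exposed cysteines would have the whole incubation to attack the probe's disulfide linkage, draining signal from the target and marking its partner. With NEM there from the outset, those thiols get capped, as do ligands released on zinc loss. Intact zinc sites are mostly spared and still react.

The complex goes into Tris-saline at pH 7.5, lacking reductants and chelators. It gets 2 µM azide probe together with fresh NEM for only 10 minutes at room temperature, followed at once by the copper-free click and a non-reducing gel.

There is too little evidence to predict the improvement for this ligase, so I am setting up 0, 1, 10 and 50 mM NEM and taking the smallest dose that labels cleanly. Excess can damage zinc sites, which also keeps me from quoting occupancy. Since signal should survive NEM, my blank is the thioether analogue that cannot be activated.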